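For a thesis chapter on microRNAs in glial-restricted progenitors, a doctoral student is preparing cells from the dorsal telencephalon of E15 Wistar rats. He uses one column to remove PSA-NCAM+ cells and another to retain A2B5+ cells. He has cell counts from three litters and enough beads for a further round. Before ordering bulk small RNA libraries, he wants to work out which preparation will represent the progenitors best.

Begin with P progenitors and N neurons. Any treatment multiplies their numbers by factors a and b, giving a progenitor fraction of aP/(aP + bN). Purity improves only when a exceeds b.

In this isolate, N is roughly 4P, because many postmitotic neurons are themselves A2B5+/PSA-NCAM−. Purity after treatment is therefore about a/(a + 4b). Another column recovers both types alike, so a equals b and purity stays near one fifth. The libraries would largely describe neurons.

He needs conditions that drive b/a toward zero. Progenitors attach and divide in defined medium with bFGF, whereas neurons cannot divide, adhere less well and tend to die. Each replating compounds that advantage.

He should therefore seed onto fibronectin/laminin in DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, then passage twice over about seven days, discarding whatever fails to attach. Serum would induce astrocytes, and replacing bFGF with PDGF-AA would favor the neurons.

The starting ratio rests on limited evidence, so he should count βIII-tubulin+ cells before and after culture. He can lyse once none are detectable, noting that expansion may have changed microRNA levels.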